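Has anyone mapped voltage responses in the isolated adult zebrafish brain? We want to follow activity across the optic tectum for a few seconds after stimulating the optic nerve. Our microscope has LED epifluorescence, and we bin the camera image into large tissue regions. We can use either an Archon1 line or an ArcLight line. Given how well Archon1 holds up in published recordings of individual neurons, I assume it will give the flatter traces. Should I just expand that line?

Test both lines first. Endurance in laser-illuminated neurons says little about a whole region under an LED, where Archon1 is weakly excited and background fluorescence counts too. It could prove fainter and less steady than ArcLight, dropping several percent within seconds. That expectation comes from limited brain slice work and may not hold in fish. Leave the nerve unstimulated, image at your planned intensity and duration, and compare 100 × (F_start − F_end) / F_start on raw traces. Note brightness and absolute loss, and include nontransgenic brains to gauge background.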